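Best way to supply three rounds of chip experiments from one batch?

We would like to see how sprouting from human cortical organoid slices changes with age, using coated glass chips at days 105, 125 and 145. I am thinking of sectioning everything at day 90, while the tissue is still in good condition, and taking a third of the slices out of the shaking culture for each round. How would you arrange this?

Cut a separate set of whole organoids on each of your three plating days. Make the slices 200–250 µm thick, let them recover for 1–3 hours in the incubator, and put them on the glass.

Fresh slices attach and sprout, but hands-on experience is that days or weeks in suspension leave them unable to attach. Your shared stock would jeopardise all three rounds.

Older organoids will often have some necrosis. A cortical slice tends to lose that dead core and still grow from the surviving ring, so plate the rings as well.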